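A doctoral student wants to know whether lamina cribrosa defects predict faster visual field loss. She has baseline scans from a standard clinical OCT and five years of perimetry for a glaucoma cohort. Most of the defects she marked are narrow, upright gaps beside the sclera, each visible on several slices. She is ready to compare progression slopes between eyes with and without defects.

**Why might some eyes be in the wrong group?**

Standard OCT registers only light matching the polarization of its reference beam. Birefringent sclera changes that polarization and can darken an intact insertion. The same collagen runs through neighboring slices, so repetition, even en face, proves little. Misassigned eyes could distort the difference in slopes.

**How can she settle group membership?**

She should reimage flagged eyes on a polarization-diversity system with equal reference power in both channels. Using the complex signals, she first relocates each gap in |E1 + E2|², then inspects the identical slice in the polarization-independent sum |E1|² + |E2|². Restored tissue signal identifies an artifact. An unshadowed gap in both supports a real defect.

**What if the participants cannot return?**

She should describe marginal gaps as suggestive of defects, name the instrument, and state that birefringence artifact could not be excluded. She should count central holes separately and refit her model with varying numbers of marginal gaps relabeled intact. Most are probably real, but evidence is too sparse to supply a correction factor.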